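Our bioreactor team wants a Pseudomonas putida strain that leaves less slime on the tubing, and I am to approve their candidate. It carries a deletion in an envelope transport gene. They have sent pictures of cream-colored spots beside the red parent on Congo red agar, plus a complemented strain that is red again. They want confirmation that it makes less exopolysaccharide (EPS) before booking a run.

Normally one would pick the palest strain, confirm complementation and sign off. The trouble is that this can also select cells that Congo red poisons. An envelope defect may make a standard dose inhibitory, leaving less biomass to take up color, and the intact gene would reverse that as well. In a dye-free reactor, such a strain could make as much slime as ever.

I'll ask for three tenfold dilution series per strain, plated with and without Congo red. Dividing colony-forming units per mL on dye by those on plain agar gives plating efficiency. If the candidate's is well below the parent's, I can't trust the pictures.

Approval will rest on separate calcofluor white and trypan blue plates, initially at 50 and 20 µg/mL respectively, with a known EPS-negative strain. I want comparable growth and weaker staining with both. Normal staining with poor Congo red survival would show only dye sensitivity.

The evidence for this is limited, and the doses are borrowed from Myxococcus, so I'll verify that each stain distinguishes our controls without inhibiting them.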